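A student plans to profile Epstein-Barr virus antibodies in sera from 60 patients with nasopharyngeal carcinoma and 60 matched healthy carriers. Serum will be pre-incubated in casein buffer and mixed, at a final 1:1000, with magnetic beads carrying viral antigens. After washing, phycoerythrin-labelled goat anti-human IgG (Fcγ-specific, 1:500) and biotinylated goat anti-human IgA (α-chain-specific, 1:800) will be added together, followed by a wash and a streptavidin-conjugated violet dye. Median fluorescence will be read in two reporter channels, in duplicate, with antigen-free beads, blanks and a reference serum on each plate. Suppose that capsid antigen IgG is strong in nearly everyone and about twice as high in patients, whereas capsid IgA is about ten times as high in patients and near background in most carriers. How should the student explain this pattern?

Let's follow the antibody from patient to detector. Nearly everyone carries EBV for life and maintains capsid IgG, so carriers start high. Capsid IgA reflects more active antigen exposure at the mucosa, which is usually slight in carriers and sustained in patients with an EBV-associated nasopharyngeal tumour.

Next we put serum on the beads, where both classes share the antigen and anything unbound is washed away. Could IgG crowd out IgA? At 1:1000 competition should be limited, and the patients' extra IgG would tend to reduce their IgA signal, so it cannot create the increase. The strongest IgG samples may still approach saturation, which could shrink a larger difference to twofold. Diluting a few further would show how much.

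Then we add the labels and read them. Could IgG be counted as IgA? The reagents recognise different heavy chains and the dyes are well separated. Better still, our carriers have strong IgG with almost no IgA signal, so leakage is far too small to explain the patients' result. At the final division, that near-background denominator does make the exact tenfold figure sensitive to blank subtraction.

We can therefore explain the pattern biologically. IgG marks infection common to both groups and is boosted in patients, whereas IgA reflects the increased mucosal viral antigen exposure associated with the carcinoma and separates the groups better. The student should report the ratios as fluorescence differences within each class, without inferring that IgA exceeds IgG or that reactivation caused the cancer.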